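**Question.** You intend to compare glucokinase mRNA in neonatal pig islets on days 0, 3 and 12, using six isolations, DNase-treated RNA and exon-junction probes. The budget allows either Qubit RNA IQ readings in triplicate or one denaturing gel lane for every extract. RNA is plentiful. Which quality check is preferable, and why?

**Model answer.** Contaminating genomic DNA is a familiar concern, but DNase and junction probes already address it.

The choice is between a precise reading of a substitute property and a rough view of the relevant one. Repetition cannot help when the substitute is insensitive to the fault, because each replicate repeats the same mistake.

Here the relevant property is RNA length. IQ substitutes dye binding, which folded fragments may preserve, although that is conjecture. Overlooked breakage at day 0 would reduce amplifiable glucokinase template and suggest a developmental increase that might not exist.

The gel is preferable. A small body of evidence indicates that IQ can endorse severely degraded islet RNA that amplifies badly, so it needs validation against electrophoresis before being used alone. Day 0 extracts, whose RNA integrity number is typically about 2 out of 10, count as degraded until shown otherwise. Run every extract before reverse transcription, and require sharp 28S and 18S bands without smearing in all groups. Exclude and report failures, making day 3 the baseline if day 0 is lost.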